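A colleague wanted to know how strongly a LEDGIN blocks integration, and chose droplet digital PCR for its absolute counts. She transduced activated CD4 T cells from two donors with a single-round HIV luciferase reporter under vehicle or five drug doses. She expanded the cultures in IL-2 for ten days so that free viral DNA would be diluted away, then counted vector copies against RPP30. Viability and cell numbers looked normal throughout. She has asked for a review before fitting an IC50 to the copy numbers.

The droplet counts may be accurate, but the harvest date makes them unsuitable for this IC50. Ten days of division separate them from the event she wants to measure. T cells that express the reporter appear to be outgrown, even when it lacks Env, Vpr and Nef, so the vehicle culture loses proviruses per cell. A LEDGIN leaves proviruses that are more often silent, and these persist. Dividing by a depleted control makes the drug look weak and can flatten or reverse the curve. Normal cell numbers do not rule this out, and running an integration-specific assay on the same DNA would not repair it.

I recommend repeating the experiment as follows.

1. Set up vehicle, the LEDGIN series and a raltegravir series at matched multiples of each IC50. Raltegravir shows what reduced integration alone does, although high doses can also leave quiet, stable proviruses.
2. Sample around day 3 for nested Alu-LTR qPCR, normalized to RPP30. Her droplet assay would also count the unintegrated DNA present then. Measure luciferase per unit protein in the same harvest.
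3. Repeat the Alu-LTR assay on those cultures around day 7.
4. Fit the IC50 to day 3 integrated copies per cell as a fraction of vehicle. Divide vehicle-normalized day 3 luciferase by that fraction to estimate relative expression per provirus.
5. For each dose, calculate retention as day 7 copies divided by day 3 copies. Retention divided by vehicle retention is the factor by which the later harvest inflates residual integration.

If that factor climbs with dose, she should describe her late counts as persisting proviruses. If retention is similar throughout, a late harvest is acceptable. Outgrowth is an inference from few donors, and day 3 may not be wholly free of it, so adding days 2 and 4 would help if she needs a precise value.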